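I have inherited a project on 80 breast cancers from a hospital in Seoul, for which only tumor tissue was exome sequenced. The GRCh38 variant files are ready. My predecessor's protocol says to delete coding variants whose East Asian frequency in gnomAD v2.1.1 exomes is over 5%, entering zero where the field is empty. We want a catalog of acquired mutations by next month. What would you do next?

Switch to the current gnomAD release and stop filling empty fields with zero. Very common alleles can be absent from v2.1.1, so your protocol would catalog them as cancer mutations. Normalize the variants, then delete those exceeding 5% in any ancestry-matched source among gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and Korean panels. The upgrade alone may remove about a quarter more. Evidence for that size is limited, so run both releases on identical calls and compute 100 × (new removed − old removed) / old removed. Without matched normals, the survivors remain unconfirmed.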